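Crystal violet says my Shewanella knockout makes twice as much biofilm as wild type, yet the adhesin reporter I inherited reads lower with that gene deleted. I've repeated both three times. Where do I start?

Start by measuring the reporter in the same static wells you use for crystal violet, reading attached and floating cells separately. Both results may well be right, because promoter activity in a shaken culture need not track biomass on a surface. Include promoterless controls in both backgrounds, record total growth, and sample early and at your usual endpoint.

I'd consider these explanations, in this order:

1. The assays are sampling different cells or times. If the mutant's attached cells express more, or it has an early peak, the conflict disappears and you should use those conditions from now on. Oxygen matters particularly in Shewanella, and GFP needs it to mature, so aerate harvested cells before reading if that is your reporter.

2. The extra biofilm doesn't depend on more adhesin transcription. In S. oneidensis, c-di-GMP controls retention of the adhesin BpfA at the cell surface, while pili, polysaccharide and extracellular DNA also contribute. Delete the adhesin gene in both backgrounds. If the knockout keeps its advantage, look at other matrix components, with DNase treatment as an easy first test. If it loses it, compare surface adhesin levels.

3. The inherited reporter is misleading you. Sequence it, confirm that both strains share a parent, and put the verified construct freshly into each. If that parent has a matrix gene deleted to reduce clumping, use matrix-intact strains, since even a shared deletion might change your knockout's effect. RT-qPCR of the native transcript is the independent check, and I'd trust that if they disagree. Clumping can also distort OD, so normalise to protein if you see aggregates.

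4. Crystal violet is reporting something other than more attached cells. It also stains matrix and dead cells, and pellicle stuck to the wall can inflate the reading. Look at washed wells under a microscope and count cells scraped from unstained duplicates.

Send the reporter for sequencing while the first plate grows, and hold off on new deletions until both results are back. If the pattern survives, complement the knockout. Restoring both readouts would show that your gene really does affect them in opposite directions.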